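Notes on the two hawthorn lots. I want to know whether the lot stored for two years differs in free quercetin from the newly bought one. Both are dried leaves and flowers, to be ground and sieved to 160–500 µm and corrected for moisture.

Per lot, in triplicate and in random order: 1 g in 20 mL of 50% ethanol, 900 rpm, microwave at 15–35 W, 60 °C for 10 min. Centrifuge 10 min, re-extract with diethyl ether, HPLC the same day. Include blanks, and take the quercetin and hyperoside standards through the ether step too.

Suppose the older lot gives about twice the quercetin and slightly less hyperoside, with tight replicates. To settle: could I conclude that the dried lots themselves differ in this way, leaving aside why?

Let's follow the quercetin from the dried plant. At the sieve we discard fines and coarse pieces, and a more brittle lot could lose a different share of petals. To double the result, though, we would need large, unequal losses of tissue with very different quercetin content. That is unlikely with matched grinding, and weighing the fractions would reveal it.

Next we wet and heat the powder. Some quercetin stays in the pellet or oxidises, but these mild conditions should treat both lots similarly. Could we be making quercetin instead? The glycoside pool is much larger, so hydrolysing a few percent could matter, and our standards skip this step. However, ten minutes at 60 °C without added acid gives negligible chemical hydrolysis, and this gentle microwave power simply supplies heat. Plant glycosidases should be strongly suppressed in hot 50% ethanol, and the older lot would need to be the more active one, whereas storage usually reduces activity.

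After centrifuging, we partition with ether. Quercetin transfers well, while much of the hyperoside stays in the aqueous ethanol. Standards carried through in the same solvent correct for this, and two similar extracts should partition alike. Same-day HPLC then leaves little time for further change.

So yes, we could conclude that these two lots, as sieved, differ about twofold in extractable free quercetin. The slightly lower hyperoside is also reasonable to report, though less firmly, because a small difference is more sensitive to sieving and recovery.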